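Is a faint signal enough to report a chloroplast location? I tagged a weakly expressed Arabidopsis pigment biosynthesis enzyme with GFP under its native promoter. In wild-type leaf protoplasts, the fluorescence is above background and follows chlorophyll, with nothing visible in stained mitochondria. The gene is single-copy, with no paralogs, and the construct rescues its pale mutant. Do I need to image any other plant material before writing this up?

You can write it up with the material you have, provided the ordinary imaging controls hold.

Wild-type images can give an incomplete list when a scarce protein has a more abundant, redundant paralog that occupies an additional compartment. The scarce protein may then be undetectable there even with more laser power. In that case, you would compare the native-promoter fusion in wild type and the paralog's knockout, with a strong-promoter version as a further test. Your gene has no paralog, so that concern does not arise and there is no such knockout to obtain.

Set your background threshold with dye-stained cells that lack the fusion, and make sure chlorophyll is not bleeding into the GFP channel. Judge overlap in single optical sections, because projections can superimpose separate organelles. Record the fraction of positive cells in several independent preparations.

Then state that the fusion was detected in chloroplasts of wild-type leaf protoplasts under its own promoter, and that no mitochondrial signal was detected. Include the rescue, since it shows that the tagged enzyme reaches a place where it can do its job.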